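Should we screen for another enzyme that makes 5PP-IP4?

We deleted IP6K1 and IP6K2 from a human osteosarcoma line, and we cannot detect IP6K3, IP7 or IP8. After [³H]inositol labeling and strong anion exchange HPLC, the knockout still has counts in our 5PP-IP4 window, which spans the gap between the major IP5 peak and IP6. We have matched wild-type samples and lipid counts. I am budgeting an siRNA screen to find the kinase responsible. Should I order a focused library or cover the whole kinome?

Best answer: Hold off on either library, and rerun your samples with finer fractions and standards for both I(2,3,4,5,6)P5 and 5PP-IP4. Your present counts do not establish that another enzyme makes 5PP-IP4.

That window covers two peaks. The first, I(2,3,4,5,6)P5 or its mirror image, can grow after IP6K deletion. The second can shrink sharply, since it may be largely IP6K-dependent under ordinary culture conditions. Added together, they can look like continued synthesis.

Integrate the second by itself, correct for lipid counts and take the knockout-to-wild-type ratio, R, across at least three parallel labelings. The share attributable to IP6Ks is about 1 − R, or more if the co-eluting material increases after deletion.

Even then, expect some signal to survive. An unidentified species, possibly another IP5, appears to run at that position. This has been characterized in only one line with one separation method, so test your remnant with a DIPP phosphatase, digesting authentic 5PP-IP4 as a positive control. A screen becomes worth considering if the remnant behaves as a pyrophosphate. Otherwise, you risk screening for the wrong molecule.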